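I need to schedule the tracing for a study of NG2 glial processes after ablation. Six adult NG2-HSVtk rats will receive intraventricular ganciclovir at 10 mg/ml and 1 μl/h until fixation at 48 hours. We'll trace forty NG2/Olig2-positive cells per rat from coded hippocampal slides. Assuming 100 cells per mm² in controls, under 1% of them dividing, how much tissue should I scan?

Tracer bias is dealt with by coding the slides.

My estimate depends on how many cells outlast a treatment that their own repair response may feed. When division is fatal and each loss invites a neighbor to divide, being quiet at the outset offers little protection.

Our resting NG2 glia will probably be drawn into replacing the dead while ganciclovir is still flowing. If I assumed that most survive, I'd scan about 1 mm² per rat and might find nobody to trace.

This dose, 240 μg daily, can leave about 15% of hippocampal NG2 glia after one day and under 1% after two. Forty cells could then take around 70 mm² per rat, and they would be rare, possibly atypical survivors. I'll propose fixing at 24 hours and scanning about 3 mm², with spare sections for the large variation. Results are mixed across labs, so I'll count pilot rats at both times before booking the microscope.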